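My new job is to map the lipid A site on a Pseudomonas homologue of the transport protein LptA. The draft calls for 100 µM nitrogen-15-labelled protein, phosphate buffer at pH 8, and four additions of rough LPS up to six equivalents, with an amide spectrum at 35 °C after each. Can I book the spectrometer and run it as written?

What bothers me is that the ligand has been pared down to its greasy binding portion. A part that makes no contact can still be what keeps a molecule available in water. Remove it, and the amount pipetted may greatly exceed the amount that the protein meets.

Rough LPS lacks the hydrophilic O-antigen, so my six equivalents might fill very few sites. I would see an unchanged spectrum and report that this homologue doesn't bind. E. coli transport proteins can give just that false negative, even with detergent. The evidence is narrow, and for Pseudomonas I only suspect it, but shifts with smooth LPS where rough gives none would settle the matter.

I'll rewrite the draft to start with purified smooth LPS, in matched buffer without detergent, dosed by mass because its chains vary in length. The first point will be 0.1 mg/mL. At every point I'll divide each peak's intensity by its starting value, as entire domains of some proteins fade at 0.2–0.5 mg/mL, probably from riding on slowly tumbling micelles. If mine stay visible, I'll go to about 0.8 mg/mL, or towards 2 if shifts are weak, looking for a cluster of small changes and expecting no saturation.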